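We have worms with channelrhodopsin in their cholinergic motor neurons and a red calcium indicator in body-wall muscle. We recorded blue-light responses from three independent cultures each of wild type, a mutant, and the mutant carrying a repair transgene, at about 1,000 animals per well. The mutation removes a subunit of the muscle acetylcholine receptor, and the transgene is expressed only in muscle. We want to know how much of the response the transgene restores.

The usual approach is to compare peak ΔF/F₀, and its flaw is that the peak can hide poor transmitter release. To see when, write the signal roughly as release multiplied by muscle responsiveness. If vesicle loading or priming fails, release drops, but the muscle probably compensates by becoming more excitable. The product can then peak normally, and the defect appears only as earlier decline during about two minutes of stimulation.

Here the missing protein is a muscle receptor subunit. The lesion lies in the second factor, and receptor defects are expected to give smaller responses. Peak height is therefore the right measurement. Dividing each trace by its own peak would cancel the very difference you want.

Go ahead as usual. Subtract the blue-light offset, confirm that animals raised without retinal give flat traces, and take F₀ from the baseline. Find peak ΔF/F₀ for each well and average within each culture. After confirming that the mutant falls clearly below wild type, calculate restoration = (transgenic peak − mutant peak)/(wild-type peak − mutant peak), and report its spread across replicates.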